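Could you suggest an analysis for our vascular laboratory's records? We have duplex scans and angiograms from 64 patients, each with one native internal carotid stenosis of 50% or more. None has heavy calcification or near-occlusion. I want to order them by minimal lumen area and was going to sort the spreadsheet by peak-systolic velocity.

Add lesion length before sorting. From about 7 mm upward, longer stenoses show faster jets at the same area, so your ranking would exaggerate their tightness.

Measure the entire narrowing (L, mm) in diastole, using the angiographic view where it looks longest. With peak-systolic velocity (PSV) in m/s, sort by estimated area in mm²: A = 0.31 × L/(PSV − 2.02). These rough estimates require PSV comfortably above 2.02.

Findings differ between laboratories, so check against intravascular ultrasound or densitometric areas that this ranking beats velocity alone.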